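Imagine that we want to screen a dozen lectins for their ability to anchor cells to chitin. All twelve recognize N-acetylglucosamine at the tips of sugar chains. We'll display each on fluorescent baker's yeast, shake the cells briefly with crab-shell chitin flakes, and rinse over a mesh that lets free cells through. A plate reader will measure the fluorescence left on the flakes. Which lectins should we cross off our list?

Cross off none until you have also tried partly digested flakes. Here is why. Baker's yeast displaying Cea1A, another protein that recognizes chain tips, fail to stick specifically to untreated New England Biolabs chitin beads in a quick test. Let chitinase nibble those beads first, and the cells stick efficiently. We cannot assume the same of our lectins and flakes, but if it applies, dark wells would eliminate good candidates.

So divide the flakes. Leave one share alone, give the others different lengths of chitinase treatment, and rinse away the dissolved sugar. Test every strain, plus yeast displaying nothing, on equal amounts of each share. Look at bright samples under a microscope, because a mesh can trap clumps. Where signal appears only after digestion, see whether free N-acetylglucosamine suppresses it.

There's a question at the back: "Do we actually know what the enzyme changes?"

Not for certain. It probably creates or uncovers chain ends for Cea1A to hold, but it could instead loosen the surface so that cells make better contact. Our comparison is informative either way, so both kinds of flakes go on the plate.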